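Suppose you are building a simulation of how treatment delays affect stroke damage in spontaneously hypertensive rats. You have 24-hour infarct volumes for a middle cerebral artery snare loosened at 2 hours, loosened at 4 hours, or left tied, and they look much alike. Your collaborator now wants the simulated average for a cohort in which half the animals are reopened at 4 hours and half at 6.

Do not cap your curve at the permanent volume. A plateau means that rescue has ended, but returning blood can still do harm later. Call the permanent volume P. Assign P at 4 hours and roughly 1.5P at 6, so your cohort averages 1.25P, a quarter above what a flat curve predicts. Mark the times in between as unknown. This forecast applies at 24 hours and may partly reflect swelling. Support is limited and laboratories disagree, so test it by running 6-hour release alongside permanent occlusion in your own animals.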